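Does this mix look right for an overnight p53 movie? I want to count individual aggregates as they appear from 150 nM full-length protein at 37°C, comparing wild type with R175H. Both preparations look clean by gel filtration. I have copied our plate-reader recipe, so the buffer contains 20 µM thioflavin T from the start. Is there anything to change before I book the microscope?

Drop the ThT to 1 µM for both variants. Even 10 µM can suppress aggregation of dilute p53 when present during assembly, so your recipe risks undercounting. At 1 µM, single aggregates are visible without significant interference.

No safe maximum is known, so check your preparation by growing reactions with 0, 0.5, 1, 5 and 10 µM dye. Equalize the dye at the end, then compare particle numbers, areas and intensities. Use the lowest concentration that you can image live and that agrees with the zero-dye reaction.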